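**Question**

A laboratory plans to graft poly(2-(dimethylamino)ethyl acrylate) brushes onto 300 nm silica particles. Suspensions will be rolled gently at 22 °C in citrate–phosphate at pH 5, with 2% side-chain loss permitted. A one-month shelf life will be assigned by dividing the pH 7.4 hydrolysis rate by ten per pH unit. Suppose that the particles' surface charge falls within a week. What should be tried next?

**Model answer**

The shelf life rests on a predictor that has never been checked on this class of material. Predictors reproduce the behaviour of the cases they were built from. Software trained to trace vessels in chick membranes and eyes, for instance, can invent branches in fluorescent skin images, possibly because their widths and textures are unfamiliar. Manual counts expose the error.

Here the predictor comes from simple esters, whereas a brush crowds its esters among amino groups. Hydrolysis may well be faster than calculated, and trusting the calculation could lead to needless changes in the grafting chemistry.

Dissolved polymers of this kind hydrolyse quickly at first and then more slowly. Going from pH 7.4 to 5 retards these phases only about 6.5-fold and 22-fold respectively, and not 250-fold. Whether brushes do the same needs testing.

Age a fresh suspension in the storage buffer, verifying its pH. Quantify released dimethylaminoethanol immediately, several times during the first day, and daily for a week. Substantial release would implicate hydrolysis. Plot −ln(fraction remaining), fit the phases separately, and find when the total reaches 0.020, using upper confidence bounds on both rates. Confirm the new shelf life on a second batch.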